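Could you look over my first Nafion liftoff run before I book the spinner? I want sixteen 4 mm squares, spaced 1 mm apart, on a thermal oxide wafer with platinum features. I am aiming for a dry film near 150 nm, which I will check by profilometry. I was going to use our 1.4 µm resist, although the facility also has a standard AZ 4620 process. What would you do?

I would change the resist to 15–20 µm of AZ 4620. Your 1.4 µm layer looks generous beside a 150 nm film, but dry thickness is not the best guide here, because much deeper resist helps spin-cast Nafion pattern and lift off properly.

Once the windows are developed, dilute the Nafion to 0.83% with 2-propanol, spin at 750–1000 rpm for 3–10 seconds, and cure at 120 °C for 20 minutes. Expect roughly 60–420 nm. Check that the resist pattern survived coating, then strip it and confirm that you have sixteen attached squares of the right thickness with clear lanes between them.

If squares tear, examine a coated piece before stripping. Should Nafion be bridging the walls, try depositing less, though that fix is unproven.

Is thick resist certain to give you clean squares? No. The support for it is anecdotal, which is why those inspections matter. Still, your facility already runs the process and your layout has room to spare, so switching costs very little. Book the run with the thick resist.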